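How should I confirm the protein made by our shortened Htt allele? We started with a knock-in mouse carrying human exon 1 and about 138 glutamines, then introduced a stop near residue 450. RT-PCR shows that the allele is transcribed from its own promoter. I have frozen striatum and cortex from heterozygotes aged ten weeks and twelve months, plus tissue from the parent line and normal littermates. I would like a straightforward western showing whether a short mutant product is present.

Use mEM48 on nitrocellulose. A polyglutamine antibody such as 1C2 seems the natural choice, but it can give a false negative for the short product at knock-in levels. PVDF can also lose that product while longer forms remain visible.

1. Check that your allele preserves the mEM48 epitope, just beyond the proline-rich region of human exon 1.
2. Begin with the ten-week tissue. By twelve months, more of the signal will be aggregated, especially in striatum.
3. Sonicate in RIPA with protease inhibitors, and load the whole lysate on a 4-20% Tris-glycine gel.
4. Include wild type, the parent line and an exon 1 transgenic lysate with a repeat close to yours. The transgenic signal will be much stronger.
5. Transfer to nitrocellulose without trimming off the stacking region, where aggregates remain.
6. Try mEM48 at 1:50, then titrate against the positive and wild-type lysates, since preparations differ in strength.
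7. Look around 50 kDa, level with the transgenic band. That control matters because the same fragment can run near 100 kDa on Tris-acetate.

Do not cut the membrane around the size predicted for 450 residues. Proteolysis and incomplete splicing can both yield an exon 1-sized species, and your longer product may never show up. Band size therefore cannot confirm the stop position, which requires sequencing.

A convincing result is a small band in the edited mice, with loss of the full-length mutant protein and larger fragments seen in the parent line. The band must be missing from wild type, as mouse IgG heavy chain also appears at 50 kDa.

Results are mixed across labs. The preference over 1C2 comes from mEM48's developers, and the membrane advice has narrow support, so test both choices on duplicate control lanes before trusting a blank.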